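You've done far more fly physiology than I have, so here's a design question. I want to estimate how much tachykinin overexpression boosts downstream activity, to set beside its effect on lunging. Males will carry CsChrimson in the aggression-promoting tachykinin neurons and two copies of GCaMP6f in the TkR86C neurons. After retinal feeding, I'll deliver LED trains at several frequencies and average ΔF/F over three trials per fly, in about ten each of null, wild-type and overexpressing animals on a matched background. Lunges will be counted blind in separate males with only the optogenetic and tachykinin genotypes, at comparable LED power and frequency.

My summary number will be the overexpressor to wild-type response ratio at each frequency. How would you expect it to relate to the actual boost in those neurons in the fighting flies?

Only your imaged flies carry GCaMP6f, and two copies will buffer some calcium. Could that erase the tachykinin effect? It would have to cripple signalling downstream of the receptor, whereas ordinary expression mostly blunts and slows calcium transients. Both genotypes carry the same load, so much of that cancels in the ratio, and the extra peptide comes from upstream cells. I wouldn't redesign for it.

I'd expect your ratio to track the boost in the fighting flies in direction and rough size. Call it a calcium response ratio, since fluorescence isn't proportional to spike count, and set it beside lunging at frequencies where wild-type responses are above noise and below saturation.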